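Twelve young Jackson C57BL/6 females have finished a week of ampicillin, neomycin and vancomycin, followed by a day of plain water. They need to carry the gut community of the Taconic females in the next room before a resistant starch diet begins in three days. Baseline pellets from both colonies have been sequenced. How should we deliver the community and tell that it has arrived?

The usual approach is to gavage and watch total 16S copies recover, but that total ignores origin. Write it as T = D + N, for donor-derived and native bacteria. Antibiotics shrink N without eliminating it. N regrows within days, so T can normalise while D is zero.

We therefore need variants that reveal origin. These should be both more abundant and more often present in one untreated colony, giving S = log2(donor/recipient abundance) + log2(donor/recipient prevalence). With adjusted differential-abundance P below 0.05, S above 4 marks donor variants and S below −4 marks native ones. Success means near-donor counts of the former and few of the latter.

Each donor variant must also arrive alive. Gavage supplies brief, processed doses and takes about a week. A cagemate supplies fresh faeces continually, which may explain why co-housing takes about a day. So pair each recipient with one untreated Taconic female, and sequence on days one and three, then weekly.

Finally, arrival does not guarantee establishment. Gavage can fail with the colonies reversed, so pilot each direction, even when co-housing.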